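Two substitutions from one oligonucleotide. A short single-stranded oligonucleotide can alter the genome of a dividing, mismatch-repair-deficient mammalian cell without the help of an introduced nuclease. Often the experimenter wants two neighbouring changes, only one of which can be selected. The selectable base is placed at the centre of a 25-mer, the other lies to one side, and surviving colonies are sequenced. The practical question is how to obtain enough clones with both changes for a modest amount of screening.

Simply writing both changes into the sequence usually delivers only the central one. The 5′ arm appears to be removed by an endonuclease after annealing, and an end cap cannot prevent an internal cut.

Make the selectable base, position 13, a locked nucleic acid (LNA). For a 5′ change at position k, use ordinary DNA and make only the three linkages from k to k+3 phosphorothioate. Adjacency matters most, since any gap leaves a bond whose cleavage discards the mutation. Correct placement can turn a small minority of doubly edited colonies into a large majority.

The 3′ arm appears instead to be trimmed by exonucleases. There, make the changed base itself an LNA and add none further out, as this reduces editing.

Evidence is limited to one locus and one protected 5′ position, so pilot protected and unprotected versions, plating generously. Compare colonies per cell multiplied by p, the doubly edited fraction. Then screen n colonies, such that Binomial(n, p) reaches the required count with 95% probability.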